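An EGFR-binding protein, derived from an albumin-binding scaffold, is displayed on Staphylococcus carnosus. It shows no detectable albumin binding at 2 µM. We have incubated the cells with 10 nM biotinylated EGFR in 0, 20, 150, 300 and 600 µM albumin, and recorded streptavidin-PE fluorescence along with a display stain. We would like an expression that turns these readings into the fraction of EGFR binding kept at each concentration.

First, repeat the whole titration alongside a reference: an EGFR binder from another scaffold that does not bind albumin. The display tag must not bind albumin either. The need for this reference follows from how the signal arises.

Write fluorescence as F = B + cDθE, where B is background, c is a constant, D is display level and θ is occupancy. E describes assay enhancement. It equals one without albumin and may exceed one at hundreds of micromolar.

A non-binder has θ = 0, so it reveals B but nothing about E. Subtraction and normalization therefore leave S = (F − B)/D = cθE.

Dividing by the albumin-free value gives R = Eθ(A)/θ(0) at albumin concentration A. Rising E can thus conceal falling occupancy, which a negative test at 2 µM does not exclude.

The reference suffers no competition, so its R estimates E. Hence:

Q = R(candidate)/R(reference) ≈ θ(A)/θ(0)

Q near one indicates retained binding, and lower values suggest competition. This unvalidated cancellation assumes equal proportional enhancement, so match occupancies where possible and check with a second reference.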